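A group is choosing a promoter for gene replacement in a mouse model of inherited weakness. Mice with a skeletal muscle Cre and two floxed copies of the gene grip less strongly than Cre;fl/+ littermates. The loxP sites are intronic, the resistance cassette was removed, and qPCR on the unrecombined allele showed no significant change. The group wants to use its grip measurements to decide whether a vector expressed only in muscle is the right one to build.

The promoter choice depends on how much weakness originates in muscle, so start with what produces each measurement.

Let B be mean grip strength in fl/+ mice. Let D be the loss from adding Cre, including deletion of one copy. Let A be the loss from carrying two engineered copies throughout the body, and L the further loss from deleting both locally. Assuming these effects add:

- The fl/+ mean is B.
- The Cre;fl/+ mean is B − D.
- The Cre-negative fl/fl mean is B − A.
- The Cre;fl/fl mean is B − D − A − L.

The existing comparison yields A + L, but only L points to muscle. A could arise in motor neurons or anywhere else, and could be the whole deficit. Intronic insertions can almost abolish function after cassette removal, while leaving RNA that amplifies normally. How often they do so is uncertain, so A must be measured.

1. Intercross fl/+ mice lacking Cre. Among N pups, expect N/4 homozygotes, and genotype embryos if weanlings fall short.
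2. Test all four genotypes at the same age and on the same background.
3. Calculate A = mean(fl/+) − mean(fl/fl), then L = mean(Cre;fl/+) − mean(Cre;fl/fl) − A.
4. Detect transcript and protein on adjacent sections before any wasting, with an antibody checked against paralogs. Transcript without protein in Cre-negative homozygotes indicates a faulty allele.
5. Examine those mice for known null defects in other organs, which would support widespread impairment.

If A is near zero and protein and anatomy are normal, a muscle vector is a reasonable choice once a reporter confirms where Cre acts. If both terms are substantial, report the hypomorphic background and base the case for muscle on L alone. If A explains everything, these data cannot select a promoter. Muscle may still matter, but show that with a sound allele or a pilot muscle-specific rescue before committing.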